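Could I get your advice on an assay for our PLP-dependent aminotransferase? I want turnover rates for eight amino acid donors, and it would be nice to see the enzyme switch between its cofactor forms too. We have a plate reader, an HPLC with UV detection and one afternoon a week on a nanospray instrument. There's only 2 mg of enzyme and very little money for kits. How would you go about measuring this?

I'd measure turnover by following glutamate formation on the HPLC, and watch the cofactor on the plate reader. Assuming your enzyme accepts 2-oxoglutarate, every donor gives glutamate, so one cheap method covers all eight. If it prefers pyruvate, follow alanine instead.

Start with 100 µL reactions containing 50 mM HEPES at pH 7.5, 10 µM PLP, 2 mM 2-oxoglutarate, 10 mM donor and 50 nM enzyme at 25 °C. Avoid Tris, which reacts with PLP and the derivatising reagent. Quench samples in acid at 0, 2, 5 and 10 minutes, spin, and derivatise with o-phthalaldehyde and a thiol in borate at pH 10. Separate on C18 at 338 nm, keeping the delay before injection constant because the derivatives decay. Include glutamate standards and no-enzyme blanks, and adjust the enzyme to keep conversion below 10%. For kcat and Km, repeat at about eight donor concentrations, checking that the acceptor is saturating.

If HPLC time becomes limiting, measure glutamate in stopped, neutralised samples on plates, using glutamate dehydrogenase, NAD, diaphorase and a tetrazolium dye bought separately. Make the standards in your reaction mixture, since leftover 2-oxoglutarate suppresses the response.

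For the cofactor, remove free PLP and scan 100 µL of 20 to 30 µM enzyme from 300 to 500 nm in a UV-transparent half-area plate. Adding donor without acceptor should lower the PLP band near 420 nm and raise the PMP band near 330 nm, and excess 2-oxoglutarate should reverse it. For a 45 kDa subunit, each well costs about 0.1 mg, so try just two or three donors. The kinetics should need under 0.2 mg.

Keep the nanospray for confirmation, using 5 µM enzyme in ammonium acetate and gentle settings. The PLP form adds 229 Da per subunit and bound PMP adds 248 Da, although PMP is easily lost. Before starting, freeze the enzyme in single-use aliquots, and run your best donor daily to catch any loss of activity.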